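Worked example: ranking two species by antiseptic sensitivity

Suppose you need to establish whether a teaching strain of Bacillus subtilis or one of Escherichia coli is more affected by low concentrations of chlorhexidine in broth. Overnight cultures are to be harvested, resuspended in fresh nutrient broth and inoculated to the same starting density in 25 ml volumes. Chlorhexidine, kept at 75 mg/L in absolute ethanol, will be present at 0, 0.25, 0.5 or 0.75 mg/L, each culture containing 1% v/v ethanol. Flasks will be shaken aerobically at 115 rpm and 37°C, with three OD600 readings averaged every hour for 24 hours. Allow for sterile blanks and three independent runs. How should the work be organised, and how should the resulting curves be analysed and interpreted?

The first thing to consider is whether the ethanol could exaggerate chlorhexidine's effect. At 1% it may slow growth slightly, but substantial inhibition of these species generally takes several percent. It is also present in every flask, so its own effect is included in each species' control. Distorting the ranking would require strong synergy in just one species, which is unlikely at this level.

Sampling could matter more, since withdrawing 1 ml hourly would nearly empty a flask and change its aeration. That is easily avoided with side-arm flasks or samples of about 100 µl, read three times. Late OD readings also deserve less weight, because B. subtilis can clump or lyse as oxygen and nutrients run short. This should hardly affect the early growth on which the ranking rests.

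Your design should work as planned. Each run needs eight cultures plus sterile blanks. For 0, 0.25, 0.5 and 0.75 mg/L, add 0, 83, 167 and 250 µl of stock with 250, 167, 83 and 0 µl of ethanol, respectively, in a final 25 ml. Mix before inoculating to a common OD600, such as 0.05, and use fresh overnight cultures for each run. Subtract blanks, dilute samples that exceed the linear range, and average the three readings into one value. Plot ln(OD) against time and extract the lag, maximum growth rate and area under the untransformed curve up to the control's entry into stationary phase. Compare each with the same species' ethanol control from that run, and test the species-by-dose interaction. The species showing greater proportional inhibition or longer delays at lower doses is the more sensitive under these conditions. I would expect B. subtilis, which lacks a protective outer membrane. A long lag followed by normal growth may reflect killing and regrowth of survivors, which OD alone cannot distinguish from temporary arrest.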